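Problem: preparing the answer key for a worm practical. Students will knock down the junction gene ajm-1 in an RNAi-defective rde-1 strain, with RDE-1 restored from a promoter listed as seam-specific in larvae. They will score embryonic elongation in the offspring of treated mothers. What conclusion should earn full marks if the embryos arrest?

Check the driver before writing the key. A promoter specific in larvae can be active elsewhere in embryos, so arrest could reflect knockdown in other epithelia. Such activity might come from missing regulatory elements or from the native gene's own early expression. Image whole embryos through elongation, using a reporter matched in fragment and copy number. If other cells glow, switch to a cleaner driver and image that too. Award full marks for "required in seam cells" only with a verified driver. Otherwise, make the model answer "consistent with a seam cell requirement."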